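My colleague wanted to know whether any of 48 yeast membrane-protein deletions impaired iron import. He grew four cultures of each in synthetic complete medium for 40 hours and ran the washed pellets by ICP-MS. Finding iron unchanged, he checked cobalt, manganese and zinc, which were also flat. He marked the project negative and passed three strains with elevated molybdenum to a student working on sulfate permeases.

He has given away his best candidates. In replete S. cerevisiae, high Mo can be the only visible sign of broken high-affinity iron uptake. Even loss of the copper importer Ctr1, on which that uptake depends, can raise Mo without significantly lowering copper. His flat metals exclude little.

He should first run fet3Δ, ftr1Δ, ctr1Δ and iron-limited wild type through his protocol, because support for the Mo-only signature is limited to one screen. Next he should rescore biomass- and plate-corrected values as Z = (strain value − reference median) / robust standard deviation. Anything over about 3.5 for Mo deserves attention, as does anything under −3.5 for Fe or Cu, since other groups see those metals drop.

The three strains should be treated as possibly short of iron. He can test that through growth under chelation, iron-regulon expression, and restoration of normal Mo by iron or copper. Mitochondrial dysfunction is the strongest alternative, so he should inspect K and Mn and plate on glycerol with and without supplements. The sulfate work can wait for those answers.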